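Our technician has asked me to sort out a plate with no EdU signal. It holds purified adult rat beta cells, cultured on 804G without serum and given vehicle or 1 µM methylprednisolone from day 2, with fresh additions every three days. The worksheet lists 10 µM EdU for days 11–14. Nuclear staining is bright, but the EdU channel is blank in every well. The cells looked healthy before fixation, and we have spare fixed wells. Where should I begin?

Most people would repeat the detection with fresh reagents and a known positive sample, and that is the right first move here. I would suspect the culture schedule if steroid had first been added around day 6 or later, when these cells can be healthy but no longer responsive. This plate started on day 2 and stayed on treatment, so cells should still have been entering S phase during the pulse. Even vehicle wells ought to contain an occasional labeled nucleus.

I'll prepare a fresh click reaction mixture, taking particular care to use new reducing agent, and permeabilize the spare wells. Alongside them I'll stain dividing cells known to have incorporated EdU, then image everything with the correct filters and identical settings.

If the known positive is dark, I'll work through the reagents and optics. If it lights up and the spare wells do too, I'll score those wells normally. If only the known positive lights up, I'll check the EdU stock, its dilution and whether it actually went into the medium.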